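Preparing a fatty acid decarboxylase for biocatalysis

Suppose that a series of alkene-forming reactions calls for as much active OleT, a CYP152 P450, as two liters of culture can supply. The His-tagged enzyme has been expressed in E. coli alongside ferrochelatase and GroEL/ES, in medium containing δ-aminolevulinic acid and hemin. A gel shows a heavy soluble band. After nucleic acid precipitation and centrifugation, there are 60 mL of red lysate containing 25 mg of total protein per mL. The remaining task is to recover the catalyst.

Incubate the clarified lysate with hemin for 16 hours before purifying it. Strong overexpression can leave about half of a CYP152 without heme, even in a supplemented culture, and a nickel column captures empty and filled enzyme alike. Much of the empty protein can still bind heme after lysis.

Hemin (mg) = 0.02 × total protein (mg/mL) × lysate volume (mL)

This lysate therefore needs 30 mg. General practice is to dissolve it freshly in a little dilute NaOH, add it dropwise, recheck the pH, and mix gently at 4 °C in darkness. Afterward, centrifuge, load the supernatant onto Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt. The columns also remove surplus hemin.

Expect roughly three-quarters occupancy and half again as much holoenzyme, which repays the extra day. Determine occupancy as moles of heme (pyridine hemochromagen assay) per mole of enzyme (Bradford assay). Because nonspecifically bound hemin also counts, confirm that fatty acid shifts absorbance toward 390 nm, and measure turnover per heme. Experience covers few enzymes, so compare occupancy and total activity with an untreated aliquot.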